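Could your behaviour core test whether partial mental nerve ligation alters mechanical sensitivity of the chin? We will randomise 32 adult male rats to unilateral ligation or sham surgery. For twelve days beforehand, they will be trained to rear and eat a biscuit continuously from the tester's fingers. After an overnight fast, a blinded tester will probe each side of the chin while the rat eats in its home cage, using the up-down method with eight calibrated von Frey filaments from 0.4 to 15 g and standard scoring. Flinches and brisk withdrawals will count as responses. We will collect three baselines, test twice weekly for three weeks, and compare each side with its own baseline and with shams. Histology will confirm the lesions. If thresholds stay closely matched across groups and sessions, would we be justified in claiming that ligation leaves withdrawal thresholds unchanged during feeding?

Randomisation, blinding and sham surgery deal with the main sources of bias between groups. Histology will exclude a failed ligation, although it cannot show that sensation changed. Six sessions over three weeks make it unlikely that a sustained effect would fall between tests, and comparing each side with shams protects against a bilateral change being overlooked.

The harder question is what a matched threshold would represent. The up-down method estimates a threshold by moving between forces that do and do not provoke a response. When an animal ignores every filament, standard scoring assigns the upper limit, here 15 g. That value enters the analysis like any other, although it means only that no threshold was found.

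This design makes that outcome plausible. The rats are hungry and have been trained for twelve days to keep eating from a person's hand. Feeding can suppress withdrawal responses, and a chin already moving against a biscuit receives considerable competing stimulation. Nothing in the proposal shows that these animals will flinch at 15 g or less while eating.

If they do not, baselines, shams and ligated rats will all score 15 g, with impressively little variation. A fall in true threshold from 60 to 25 g would be invisible, as would numbness, which is also a credible result of nerve injury. Restricting the claim to feeding acknowledges the behavioural state, but it does not turn those assigned scores into measurements. Conversely, matched values well inside the filament range, with narrow confidence intervals, would support the claim.

Close agreement alone would therefore not justify saying that thresholds are unchanged. A ceiling is a substantial risk, though not a certainty, and it can be checked before any surgery. The core should first test a few trained, fasted rats and inspect their raw response sequences, proceeding to ligation only if responses bracket a threshold within the range. If most ignore 15 g, the assay needs revising first.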